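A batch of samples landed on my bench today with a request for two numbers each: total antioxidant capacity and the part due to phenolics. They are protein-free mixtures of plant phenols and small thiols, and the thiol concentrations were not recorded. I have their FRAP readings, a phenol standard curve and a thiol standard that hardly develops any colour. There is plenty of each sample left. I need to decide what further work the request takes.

That pale standard tempts me to call the whole signal phenolic, but it says little about mixtures. Two thiols per phenol can roughly double a FRAP reading, and certain pairs come close to quintupling it. Budgeting an extra electron or two per thiol would probably leave some of that bias behind. My existing readings supply neither number.

For the total, I will switch to CUPRAC because its responses are additive. I need 2 mL of diluted sample and 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, read at 450 nm after 30 minutes.

For the phenolic share, I will repeat that assay with mercury(II) acetate added first. The target is five moles per mole of thiol, but without concentrations I must vary the dose and take the clear plateau. Mercury's high toxicity means arranging hazardous-waste collection beforehand.

Support for all this comes from only a few pure compounds. I will therefore compare mixed and separate standards, verify that mercury leaves my blank alone, and require masked mixtures to fall within about 10% of the phenol by itself.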